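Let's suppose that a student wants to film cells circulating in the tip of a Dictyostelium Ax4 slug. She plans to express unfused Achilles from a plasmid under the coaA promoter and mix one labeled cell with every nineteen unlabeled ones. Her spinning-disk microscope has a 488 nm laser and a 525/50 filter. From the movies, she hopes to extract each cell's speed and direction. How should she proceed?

She should proceed just as she planned. Some of you will remember that a label chosen in growing cells can disappoint in slugs, so let's recall when that happens. It concerns plasmid-expressed mNeonGreen in Ax4, standing alone or placed after a partner, which can lose most of its fluorescence by the slug stage. Laboratories vary in what they find, and people using those constructs should compare their own growing cells and whole slugs.

Now look at what her plasmid encodes. It is Achilles, which stays bright in slugs under coaA. She uses the same laser and filter as someone imaging mNeonGreen, but there is no mNeonGreen in her cells. She needs neither a redesign nor an extra trial.

So she electroporates with 1 μg of plasmid and grows the transformants under selection in HL5 at 22°C. She washes labeled and unlabeled cells in phosphate buffer, which is 12 mM KH2PO4 and 8 mM Na2HPO4 at pH 6.5. She combines them in her chosen ratio at a total of 2 × 10^7 cells/mL and spots 5 μL onto 2% agar.

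Slugs form within roughly 15–24 hours. She prepares a coverslip with one or two 50 μm spacer rings, fills them with liquid paraffin, and lays the excised agar on top with the slugs facing down. Then she focuses on a tip and records stacks through her 525/50 filter with 488 nm excitation, often enough to recognize each cell from one frame to the next.

Finally, she links the cell positions into tracks and subtracts the movement of the slug itself. She reads the speeds and directions from those tracks.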